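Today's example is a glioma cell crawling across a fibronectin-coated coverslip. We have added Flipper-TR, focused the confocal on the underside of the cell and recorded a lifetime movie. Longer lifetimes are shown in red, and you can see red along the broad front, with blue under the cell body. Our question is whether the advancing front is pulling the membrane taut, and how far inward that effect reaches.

You will be tempted to subtract blue from red and call it tension. But membrane stuck to glass has a lifetime about 0.25 ns shorter than free membrane, and at the outline our optical slice also catches free membrane bending upward. So expect a red border, 1–2 µm wide, even where the cell is sitting still or pulling back.

The evidence for protrusive tension lies behind that border. Sort the edge into advancing, quiet and retracting sectors, with cutoffs at ±0.2 µm/min, and plot lifetime inward for at least 10 µm. Stop at 5 µm and you are still inside the gradient. An advancing sector should keep falling almost linearly, whereas a retracting one drops and levels off.

Now for the control that matters most. Arrest actin in cells of similar shape with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The border should stay while the long slope disappears. Subtract that profile from the untreated one, distance by distance, and what remains estimates the contribution of actin.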